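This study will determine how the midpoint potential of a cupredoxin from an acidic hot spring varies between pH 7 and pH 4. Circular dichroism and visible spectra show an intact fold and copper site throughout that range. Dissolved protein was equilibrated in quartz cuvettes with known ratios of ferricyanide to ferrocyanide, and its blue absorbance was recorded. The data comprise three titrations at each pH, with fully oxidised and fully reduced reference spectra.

These data arise when dissolved protein exchanges electrons with a dissolved redox couple until both reach the same potential. The absorbance then reports the fraction of protein that is oxidised.

Solution stability would be insufficient assurance if the signal came from protein adsorbed on an electrode or trapped against one. There, acid can cause irreversible inactivation, apparently through structural change at the surface, and each surface needs its own recovery tests. Here the signal comes from bulk solution, the very state in which the fold was verified. The standard analysis therefore applies across the full range.

After correcting for dilution and background, we will calculate the oxidised fraction as f = (A − Ared)/(Aox − Ared). We will obtain each solution potential E from the equilibrium ferricyanide to ferrocyanide ratio, using that couple's formal potential at the relevant pH and ionic strength. We will then fit E = Em + (RT/F) ln[f/(1 − f)] and report the mean Em and its standard deviation at each pH.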